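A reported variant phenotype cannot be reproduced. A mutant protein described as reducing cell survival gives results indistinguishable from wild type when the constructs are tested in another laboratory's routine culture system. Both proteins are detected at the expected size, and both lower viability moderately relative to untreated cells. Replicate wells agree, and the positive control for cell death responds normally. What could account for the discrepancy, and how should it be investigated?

Most likely, transfection stress or overexpression is masking the difference, since both constructs reduce viability. The main possibilities can be tested together:

- Delivery may cause the loss. Add reagent-only and empty-vector controls, and reduce lipid or DNA if they match the constructs.
- Excess protein may make wild type toxic. Titrate DNA over a tenfold range, keeping total DNA constant, and compare at matched protein levels after 24, 48 and 72 hours.
- Untransfected cells may dilute the effect. Score death only in expressing cells.
- The phenotype may depend on cell type, serum, density or stress. Match the published conditions.
- A redundant paralog might make added wild type toxic through their combined activity. If these cells express one abundantly, compare vector, wild type and mutant with and without its knockdown, looking for toxicity that persists only with the mutant.

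Sequence both plasmids first, because correct size does not exclude a mix-up. If the discrepancy persists, exchange cells and constructs for a blinded comparison. Failure under the original conditions would cast doubt on the report.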